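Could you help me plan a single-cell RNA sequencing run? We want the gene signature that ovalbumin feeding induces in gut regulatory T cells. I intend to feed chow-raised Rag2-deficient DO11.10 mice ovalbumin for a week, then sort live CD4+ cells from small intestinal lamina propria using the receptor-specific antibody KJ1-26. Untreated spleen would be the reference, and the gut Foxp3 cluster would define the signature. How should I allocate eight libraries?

Using spleen as the reference treats every gut Treg as ovalbumin-induced, so your signature could describe earlier residents. Without ovalbumin, chow-fed mice of this strain can exceed wild-type Foxp3+ percentages among gut CD4+ cells, despite having no thymic and very few splenic Tregs.

Because labs see different results, first stain gut and spleen from your own untreated mice for Foxp3 within your sorting gate. Then divide the libraries between fed mice and mice on identical chow without antigen, sorting lamina propria from both. Build the signature from differences between those two gut groups.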